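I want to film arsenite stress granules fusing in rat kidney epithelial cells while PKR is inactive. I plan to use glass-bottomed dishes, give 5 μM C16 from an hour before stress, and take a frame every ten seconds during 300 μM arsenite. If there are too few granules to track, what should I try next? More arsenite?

Your plan relies on a drug changing only one of the things that govern the outcome. When it changes another, the result gets blamed on the wrong step. Neurophysiologists meet this when blocking N-type calcium channels raises calcium entry, because coupled potassium channels open less and the spike broadens.

You might likewise blame sparse granules on weak kinase signalling and waste sessions strengthening it. That C16 schedule largely prevents assembly in your cells even though eIF2α is phosphorylated as strongly as ever. As with actinomycin D, nuclear HuR and TIA-1 spill into the cytoplasm, where they possibly hold mRNA in solution.

Before raising arsenite, confirm the phosphorylation and stain HuR in sister dishes given C16 alone or with stress. Look for a lower nuclear-to-cytoplasmic ratio than with vehicle. Then wash out C16, keeping the stress on. With puromycin plus the HSP70 inhibitor VER-155008 as the stress, nuclear HuR and granules recover together in roughly an hour, but they may not under arsenite, which can itself shift HuR. Since washout also frees PKR, make your films in cells genetically depleted of it.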